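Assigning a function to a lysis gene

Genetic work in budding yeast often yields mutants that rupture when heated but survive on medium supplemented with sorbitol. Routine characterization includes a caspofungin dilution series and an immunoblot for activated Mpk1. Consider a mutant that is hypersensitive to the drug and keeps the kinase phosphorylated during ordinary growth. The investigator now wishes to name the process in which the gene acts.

Delete both GPD1 and GPD2 in the mutant, and determine whether blocking glycerol synthesis relieves all three traits. Accumulated glycerol raises turgor and can strain even a strengthened wall, so the traits alone cannot establish weakness. Also compare Zymolyase lysis curves and density-normalized intracellular glycerol with those of unstressed wild type. Suppression accompanied by slow digestion and abundant glycerol favors excessive pressure. No suppression, rapid digestion and normal glycerol favor faulty construction. Require all three results to agree, since digestibility is not mechanical strength. How often pressure is the explanation remains unknown.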